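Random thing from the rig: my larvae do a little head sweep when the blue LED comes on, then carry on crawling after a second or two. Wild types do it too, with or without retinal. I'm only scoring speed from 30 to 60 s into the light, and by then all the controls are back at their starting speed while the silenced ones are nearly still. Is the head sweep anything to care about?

No, that's the normal larval response to blue light. Larvae detect it with their own photoreceptors, and typically pause and sweep their heads when it suddenly comes on. Seeing it in wild types with or without retinal shows that it doesn't depend on your opsin.

It's over in a couple of seconds, and your controls are back at baseline throughout the scoring window, so it doesn't explain why the silenced animals are nearly still. Keep the 30 to 60 s window, give every group the same illumination and mention the brief onset response in your methods.

It would only matter if you later wanted to measure how quickly silencing starts. In that case, compare against the controls' time course over those first few seconds. For your present measurement, carry on as you are.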